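Ki-67 staining is meant to measure how much of a tumour is proliferating. In canine mast cell tumours, inflammatory and supporting cells also turn brown, so counting every stained nucleus can exaggerate the tumour's growth.

Likewise, the Rbp4:Cre mouse is meant to target one cortical layer, but also alters the liver, which may account for some apparently neural effects of activating growth signals. In each case, a supposedly selective label includes outsiders.

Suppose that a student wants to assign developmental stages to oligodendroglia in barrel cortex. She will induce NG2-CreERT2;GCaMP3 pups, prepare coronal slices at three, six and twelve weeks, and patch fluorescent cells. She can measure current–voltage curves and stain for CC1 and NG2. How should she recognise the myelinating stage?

The obvious label is a linear curve with CC1+/NG2− staining. Its outsiders, corresponding to the inflammatory cells and liver, are premyelinating oligodendrocytes, so it overestimates maturity. A separate fact makes the error large: GCaMP3 weakens as cells mature. Visible cells with this profile are most likely still differentiating, even at twelve weeks.

She should fill cells with biocytin and stain for myelin basic protein (MBP), allowing four nights in primary antibody with 1% Triton. In confocal sections 0.3 µm apart, processes continuous with MBP-positive sheaths establish myelination. Ramified, negative branches amid well-stained myelin indicate the premyelinating stage. Her report should state that live fluorescence guided selection and probably missed myelinating cells.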